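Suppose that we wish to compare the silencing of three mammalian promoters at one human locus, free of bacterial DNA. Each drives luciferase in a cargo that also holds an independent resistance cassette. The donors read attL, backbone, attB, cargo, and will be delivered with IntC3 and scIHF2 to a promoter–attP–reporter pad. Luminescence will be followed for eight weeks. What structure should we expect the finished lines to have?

The design relies on reactions happening in a set order: the donor's two sites must recombine with each other before either meets the chromosome. Yet all three sites are available together. When nothing enforces a sequence of steps, an enzyme may bypass one, and its behaviour in its native setting is no guarantee against this.

Here the step at risk is loss of the backbone. Cells that skipped it could still be resistant and luminous, but would carry bacterial DNA beside the test promoter. Because such DNA can encourage silencing, we might blame a promoter for instability caused by its neighbour.

In practice, IntC3 preferentially joins the genomic attP to attL, leaving attB unused and inserting the complete plasmid. This is an unexplained observation from one locus, and other products remain possible. The structure to expect is:

pad promoter – attP – backbone – attB – cargo – attL – pad reporter.

Screen with a pad promoter primer facing a backbone primer, and a distal cargo primer facing a reporter primer. Test for attB insertion and backbone-free insertion at the same time, and sequence both junctions in subclones. Since this experiment requires a clean locus, flank the backbone with directly repeated loxP sites when building the donors. Excise it with Cre after targeting, and verify its loss before starting the eight-week time course.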